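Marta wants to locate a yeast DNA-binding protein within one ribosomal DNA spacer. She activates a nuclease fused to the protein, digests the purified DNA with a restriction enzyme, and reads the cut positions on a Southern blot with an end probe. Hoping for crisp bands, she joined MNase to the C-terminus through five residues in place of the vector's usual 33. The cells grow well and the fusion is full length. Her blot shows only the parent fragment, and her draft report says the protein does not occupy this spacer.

The blot cannot yet support that conclusion. Whether cuts are read by hybridisation or sequencing, the tethered nuclease must first touch DNA. It starts from the protein's C-terminus, and if another domain holds that point away, five residues may not bridge the gap. Growth and fusion size do not test this. Nor was the change likely to sharpen the bands, since the position and flexibility of the terminus appear to matter more than linker length.

Marta should rebuild with the complete 33-residue linker, including triple FLAG, followed by MNase residues 83–231. She should run the long fusion, the short fusion and free nuclear MNase together, with and without calcium, and probe a known binding site as well as the spacer. If only the long fusion cuts the known site, her original blank reflects the construct. If a working fusion cuts there but leaves the spacer at background, absence becomes credible. For a different band pattern, she can tag the N-terminus.

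Limited reach is a plausible but unproven explanation for such failures, and some short fusions work, so the direct comparison is needed.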